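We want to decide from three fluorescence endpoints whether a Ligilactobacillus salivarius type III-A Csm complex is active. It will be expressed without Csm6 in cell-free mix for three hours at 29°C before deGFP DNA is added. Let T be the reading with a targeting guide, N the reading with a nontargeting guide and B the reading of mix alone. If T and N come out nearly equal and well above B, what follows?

Each reaction's reading is background plus reporter signal, so relative expression is R = (T − B)/(N − B). Both reactions share one schedule, and T reflects one guide. Thus R ≈ 1 shows only that this combination gives no repression. Pre-expression can bring R near one even when this complex is active, although the evidence is narrow and the mechanism unknown. Inactivity therefore does not follow, and both inputs must be varied. Measure R with all plasmids added together and several guides, including early sites whose flanks cannot pair with the crRNA tag. Compare both schedules before accepting a negative.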